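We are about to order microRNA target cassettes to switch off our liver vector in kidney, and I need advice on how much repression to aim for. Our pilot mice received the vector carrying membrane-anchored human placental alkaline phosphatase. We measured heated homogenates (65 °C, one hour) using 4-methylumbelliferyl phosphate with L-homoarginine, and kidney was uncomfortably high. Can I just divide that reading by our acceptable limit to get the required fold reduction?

Hold the order, because there may be nothing to repress. Your reading probably reflects native kidney phosphatase, which can stay active under those conditions and which no cassette in your vector will lower. Its level is not well established, so measure it in several vehicle-dosed mice alongside your pilot samples.

Calculate net activity as the treated mean minus the vehicle mean, with a confidence interval, and test kidneys for reporter mRNA or staining. If both support expression, divide the net value by your limit. Otherwise, these data cannot justify a cassette, although background could mask weak expression.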